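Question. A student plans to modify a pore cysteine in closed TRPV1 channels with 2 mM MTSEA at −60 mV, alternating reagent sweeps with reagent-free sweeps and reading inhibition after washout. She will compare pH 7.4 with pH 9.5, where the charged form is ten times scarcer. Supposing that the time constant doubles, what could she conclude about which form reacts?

Model answer. Rundown is the usual worry, but the reagent-free sweeps let her correct for it.

The harder problem is that she judges an input's importance by reducing it from a single high level. When a system has more than it can use, most can be removed before the output moves. Bloodstream trypanosomes, for instance, grow normally after losing most of their mitochondrial ATPase.

Here charged MTSEA may be the surplus commodity, with modification rate as uninformative as growth. Expecting tenfold slowing, she might wrongly decide that neutral reagent, or a more reactive cysteine, makes up the difference.

She cannot yet identify the species. At one TRPV1 site, millimolar MTSEA nearly saturates modification, apparently because a slow conformational step limits it. Twofold slowing is therefore compatible with the charged form acting alone, and extra thiolate need add no speed. She should repeat both pH conditions at 0.1 mM, calculate each form's concentration C using a pKa of 8.5, and fit τ against 1/C with a free intercept. The form to favour is the one that ranks all four time constants correctly along one rising line.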